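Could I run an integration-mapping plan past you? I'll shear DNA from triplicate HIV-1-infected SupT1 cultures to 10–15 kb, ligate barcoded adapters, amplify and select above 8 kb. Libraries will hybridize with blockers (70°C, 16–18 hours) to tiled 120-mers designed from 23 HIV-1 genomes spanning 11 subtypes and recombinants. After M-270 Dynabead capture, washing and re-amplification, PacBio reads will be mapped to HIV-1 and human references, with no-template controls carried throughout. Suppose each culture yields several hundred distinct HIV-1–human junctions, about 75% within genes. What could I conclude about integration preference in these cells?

Capture works by pulling down any fragment that pairs well enough with a probe, bringing along whatever DNA is attached. With 10–15 kb fragments, a piece of provirus will often carry kilobases of human flank, enough to place most junctions confidently, even near repeats. The probes recognise the viral part, so they have little reason to favour proviruses inside genes.

Long probes tolerate mismatches, and yours cover many subtypes, so I wonder about endogenous retroviruses such as HERV-K. But those are very distant relatives, with little nucleotide identity to HIV-1 over a 120-base stretch, and adding HIV-1 subtypes hardly closes that gap. Stable pairing at 70°C should be rare. And what if some came through anyway? Their long reads would map continuously to the human reference, with no convincing HIV-1 segment joined to a flank. They would cost some sequencing capacity without adding junctions, so they would not move your percentage.

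That leaves the comparison with chance. Roughly 40–50% of the genome lies within protein-coding genes, counting introns, and somewhat more if you include noncoding genes. With several hundred distinct sites, counting the two ends of a provirus once, the sampling uncertainty around 75% is roughly four to five percentage points per culture. The excess is much larger than that, and you have it in three cultures. I would report it beside random mappable positions scored with the same annotation.

So you could conclude that HIV-1 preferentially integrates within genes in these SupT1 cells, at roughly one and a half times the random expectation. That fits its known targeting of active transcription units through LEDGF/p75 and CPSF6.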